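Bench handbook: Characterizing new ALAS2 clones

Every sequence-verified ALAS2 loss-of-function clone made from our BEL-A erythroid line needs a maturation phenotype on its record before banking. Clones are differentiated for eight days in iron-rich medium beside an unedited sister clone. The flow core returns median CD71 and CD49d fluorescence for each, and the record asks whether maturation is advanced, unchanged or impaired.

1. **Fill in the record from morphology.** Score May-Grünwald-Giemsa cytospins blind, using chromatin condensation and diameter, as low heme makes color unreliable.

2. **Log the two medians as observations only.** With heme scarce and iron in excess, both can drop in a clone that is lagging. Their agreement may reflect a shared disturbance, which repeat runs will reproduce.

3. **Document iron loading.** Use Prussian blue and a labile iron probe, with and without added iron, because transferrin receptor mRNA can miss it.

4. **Restage after differentiation with 1 mM 5-aminolevulinic acid.** This bypasses ALAS2. Recovery of heme and mature forms, with fewer ring sideroblasts, supports heme deficiency as the cause of a lag.

5. **Collect the sister clone on earlier days too.** For each later assay, use a harvest that looks no more mature than the mutant. This controls for delay without trusting marker gates.

6. **Note any conflict between slides and flow.** Slides are imperfect too, and the reversal rests on little evidence, so it must be checked in this line.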